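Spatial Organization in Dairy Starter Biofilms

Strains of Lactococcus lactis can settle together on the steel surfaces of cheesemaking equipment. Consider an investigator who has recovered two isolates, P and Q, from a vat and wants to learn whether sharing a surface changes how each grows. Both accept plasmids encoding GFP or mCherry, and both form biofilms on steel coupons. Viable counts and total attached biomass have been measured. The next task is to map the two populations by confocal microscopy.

Most investigators would first make P green and Q red, confirm normal growth, and mix them. This ties each isolate to one construct, so any structural effect of the construct is read as a trait of the isolate. Normal counts and biomass offer little protection, since they describe the amount of material and say little about its shape.

In Streptococcus mutans, an mCherry construct can cause aggregation in one isolate without changing another. The evidence is slight, does not separate the protein from its accompanying resistance marker, and does not establish that lactococci behave likewise. Each combination of isolate and construct must be judged by its own images.

The essential step is to prepare both isolates in both colors and compare them singly before selecting a pair. Grow these four strains and the two unlabeled parents on separate coupons in at least three independent experiments. Stain all with a common dye whose spectrum is distinct from the reporters, and acquire stacks at no fewer than five positions per coupon. Fluorescent dextran is useful if the isolates make glucan from sucrose. Record whether growth is continuous or aggregated, together with coverage, aggregate size and thickness.

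A labeled strain is unsuitable if it repeatedly deviates from its parent beyond replicate variation. The parent is the standard even when the GFP version looks more plausible. If only Q-mCherry deviates, the correct pair is P-mCherry and Q-GFP. If none deviates, prepare both reciprocal mixtures and verify that position depends on isolate rather than color. These parent and reciprocal controls are logical safeguards whose performance has not been measured. Mixtures containing an altered strain must never be pooled with valid ones, and the absence of any valid pair calls for a new reporter or vector.

The accepted strains are then grown alone and in a 1:1 mixture at equal total inoculum. Determine each population's height, volume per area and overlap, examining vertical sections as well as projections. The effect of sharing the coupon is the difference from the identically labeled strain grown alone.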